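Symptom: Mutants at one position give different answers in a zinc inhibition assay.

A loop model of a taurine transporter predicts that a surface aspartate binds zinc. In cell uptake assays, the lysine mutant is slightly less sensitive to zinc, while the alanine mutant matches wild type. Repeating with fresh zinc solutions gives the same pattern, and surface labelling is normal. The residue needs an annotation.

Likely cause: The model may have placed the wrong residue beside zinc. Lysine can alter inhibition from afar, so its small effect cannot outweigh the alanine result. Neither could a shift with cysteine, which can introduce a new contact.

Action: Annotate the side chain as unnecessary for inhibition, with its contact in doubt. Re-examine the loop, test alanine replacements of other candidates, and seek a zinc-bound structure.

Limits: Some sites survive losing a ligand, and findings differ among laboratories. Check the residue's distance to zinc in experimental structures before assigning or excluding it.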